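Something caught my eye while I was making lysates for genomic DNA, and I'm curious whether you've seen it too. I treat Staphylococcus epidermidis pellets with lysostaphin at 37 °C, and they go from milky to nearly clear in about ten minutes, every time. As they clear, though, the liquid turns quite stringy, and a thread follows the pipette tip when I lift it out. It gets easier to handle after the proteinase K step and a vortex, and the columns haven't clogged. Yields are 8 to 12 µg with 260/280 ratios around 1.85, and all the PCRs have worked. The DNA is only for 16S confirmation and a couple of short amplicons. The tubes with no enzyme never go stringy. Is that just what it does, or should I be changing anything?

That's just what it does, and you don't need to change anything. Lysostaphin opens the cell walls and releases long chromosomal DNA, which makes the liquid stringy. The tubes without enzyme stay thin because their DNA is still inside the cells, so the thread is a handy sign of good lysis.

Proteinase K digests the proteins bound up with the DNA and vortexing shears it, which is why it loosens afterwards. The fragments are still far longer than you need for 16S or short amplicons, and your yields and ratios are good.

If a thread ever makes pipetting awkward, keep the lysate in the same tube until after the proteinase K step, which also avoids trailing DNA between samples.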